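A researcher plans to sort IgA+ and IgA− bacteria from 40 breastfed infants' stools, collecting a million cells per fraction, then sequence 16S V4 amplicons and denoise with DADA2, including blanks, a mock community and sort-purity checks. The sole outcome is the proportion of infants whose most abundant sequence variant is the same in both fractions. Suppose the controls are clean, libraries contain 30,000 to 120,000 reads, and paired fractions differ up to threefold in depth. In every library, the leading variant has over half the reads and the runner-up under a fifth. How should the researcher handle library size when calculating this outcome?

Start with what the outcome requires from each library, which is only the name of its most abundant variant. Each infant scores a match if the two names agree. Library size therefore matters only if it can change which variant comes first. Dividing every count in a library by the same number preserves their order, so converting to proportions or applying size factors cannot alter the result.

Next, consider sampling noise in the least favourable case. At 30,000 reads, the leader has more than 15,000 and the runner-up fewer than 6,000. That gap exceeds 9,000 reads, whereas its sampling standard deviation is roughly 135. A reversal by chance is effectively impossible, and sequencing the partner fraction three times as deeply merely makes its winner more certain. A million sorted cells likewise leaves no meaningful bottleneck before sequencing.

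Then consider whether denoising introduces a dependence on depth. DADA2 does recover more rare variants from deeper libraries, which would matter for richness or for comparisons of presence and absence. A sequence supported by over 15,000 reads, however, will be resolved throughout this range, and a few additions to the rare tail cannot displace it. Rarefying would discard reads and return the same winners.

Finally, low depth can signal scarce template, allowing DNA from sheath fluid or extraction reagents to dominate both fractions and create false matches. The clean blanks argue against that here, while the mock community and purity checks support the sequencing and separation. Differences in 16S copy number can separate read abundance from cell abundance, but the outcome concerns sequence variants, and equalising depth would not correct that anyway.

The researcher should therefore use all the denoised reads with no adjustment for library size, identify the top variant in each fraction, and divide the number of matching infants by 40. Given the stated margins, it is virtually certain that unequal depth has no effect on this proportion.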